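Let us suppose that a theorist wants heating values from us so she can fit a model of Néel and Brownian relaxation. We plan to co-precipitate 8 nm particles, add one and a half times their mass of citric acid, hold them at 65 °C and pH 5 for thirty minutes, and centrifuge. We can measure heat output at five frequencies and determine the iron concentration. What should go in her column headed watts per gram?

A quick division by the assay-derived mass could hand her values about half what they should be, and her fit would absorb the error into its relaxation times or anisotropy. In fluids prepared like ours, it is common for half the iron to sit outside the magnetic particles. That iron barely heats, and her model doesn't describe it.

So we give her power per mass of magnetic oxide. How can we weigh that? One serviceable way is to freeze a known volume of the finished fluid at 250 K and measure its moment out to 5.5 tesla. Take away water's diamagnetism and follow the straight high-field line back to zero field. Divide the intercept by the sample volume and by the core magnetization, and you have the concentration. Seventy percent of that is magnetic iron, which we check against our assay.

We'll assume 50 A·m²/kg, and every heating value scales with that choice. Divide each power by concentration times heated volume, and send her those numbers with the assumed magnetization attached.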